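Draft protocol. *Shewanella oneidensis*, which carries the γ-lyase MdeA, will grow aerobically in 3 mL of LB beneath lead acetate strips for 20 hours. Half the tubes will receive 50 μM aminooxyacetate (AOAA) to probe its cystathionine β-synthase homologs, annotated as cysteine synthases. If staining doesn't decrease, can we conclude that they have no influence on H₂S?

Comments. This assumes that inhibition can only lower a net signal, but interrupting an opposing process raises it. Blocking certain neuronal calcium channels, for example, increases calcium entry by disengaging potassium channels that curb it. Here the opposing process is sulfide consumption by cysteine synthases, which your conclusion would overlook.

Even in LB, AOAA raises this organism's H₂S, most likely by blocking CysK, and deleting cysK also raises it. Revise as follows.

1. Keep control strips unsaturated, and normalize to density.
2. Add cysK deletion and complemented strains, reading a rise under both drug and deletion as evidence of a sink.
3. Treat the mutant too, where AOAA should add little if it acts through CysK.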